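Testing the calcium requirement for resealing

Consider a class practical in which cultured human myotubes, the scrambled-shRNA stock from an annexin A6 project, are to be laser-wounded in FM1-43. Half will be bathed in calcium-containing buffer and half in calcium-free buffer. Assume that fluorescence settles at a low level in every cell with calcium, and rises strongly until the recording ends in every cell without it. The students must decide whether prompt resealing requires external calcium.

FM1-43 enters through an open wound and brightens as it binds internal membranes. A low plateau therefore indicates closure, whereas a large continuing rise indicates that the wound remains open.

Counting these outcomes becomes misleading when many recordings fit neither description. In one immortalized line with partial annexin A6 knockdown, about half the traces creep upward or plateau very high, yet most wounded cells detach within an hour. There it is useful to add one-hour attachment scoring, supported by unwounded controls and a viability stain. Experience differs from one laboratory to another, so anyone using such a knockdown should check their own traces.

In this practical, every recording has a clear interpretation. No undetermined group exists to conceal failures, and following attachment is unnecessary for the question asked.

The students should subtract background, plot each cell's fluorescence against time, and label it repaired or unrepaired. They should then report the unrepaired fraction for each buffer across independent cultures, and conclude from the dye alone that prompt resealing in these cells requires external calcium.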